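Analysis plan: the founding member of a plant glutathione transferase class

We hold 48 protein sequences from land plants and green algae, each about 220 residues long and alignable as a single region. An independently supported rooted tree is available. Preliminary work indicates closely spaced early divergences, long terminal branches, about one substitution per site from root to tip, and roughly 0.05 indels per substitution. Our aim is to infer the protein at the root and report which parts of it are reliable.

The primary alignment will come from MAFFT L-INS-i, which tends to recover the deepest ancestors of such families better than phylogeny-aware aligners. Simply handing our tree to any aligner would be unsafe. With PAGAN and Clustal Omega, even a correct guide tree can improve most nodes yet worsen the root, for reasons that remain unclear.

1. We will confirm tree height, shape and gap frequency, and locate the target node. If height approaches 2 at our indel rate, or the rate approaches 0.125 at our height, we will not report a single root sequence, because most of it would probably be wrong with any aligner.

2. We will run MAFFT with `--localpair --maxiterate 1000`. If inspection reveals several separately alignable domains, we will use E-INS-i (`--genafpair --maxiterate 1000`). We will avoid default FSA.

3. We will build a second alignment in PRANK with our tree supplied, since that helps PRANK throughout. Any PAGAN or Clustal Omega run will use the program's own guide tree.

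4. We will leave all alignments untrimmed and perform marginal reconstruction with likelihood-based indel inference, always on the trusted tree.

5. We will report disagreements between roots as uncertain and flag any root much longer than the others or the extant enzymes. Reconstruction tolerates overalignment better than underalignment, probably because homologous residues split across columns become spurious ancestral residues. We will measure the ancestors themselves, since alignment length does not predict their length.

6. To settle close choices, we will simulate sequences on our tree at plausible indel rates, run each pipeline, and align each inferred root to the true one. Accuracy will be 1 − (extra residues + missing residues + mismatches) / pairwise alignment length. We will score the root alone, because averaging across nodes hides failures there.

The expected ranking rests on simulations with known, clock-like trees. It may differ for real enzymes, unbalanced trees or newer software.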